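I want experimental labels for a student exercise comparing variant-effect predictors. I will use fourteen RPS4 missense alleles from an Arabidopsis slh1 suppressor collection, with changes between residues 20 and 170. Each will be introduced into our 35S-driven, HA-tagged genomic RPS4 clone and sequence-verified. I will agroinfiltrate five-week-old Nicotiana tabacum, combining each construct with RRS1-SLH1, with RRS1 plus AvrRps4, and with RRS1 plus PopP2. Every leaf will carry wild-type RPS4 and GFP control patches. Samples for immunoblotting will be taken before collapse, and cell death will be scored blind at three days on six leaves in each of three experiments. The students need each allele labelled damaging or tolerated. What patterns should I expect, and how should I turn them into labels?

These alleles reached me because they suppressed slh1, so they have already been selected for impairing RPS4. I expect most or all to lose cell death with RRS1-SLH1. Since the changes lie in or beside the TIR domain, which signals for all three triggers, most should also fail with AvrRps4 and PopP2, while wild type collapses and GFP stays healthy.

A few may retain partial or trigger-specific activity. Even full collapse would not establish tolerance, because 35S expression could compensate for a defect that mattered at native levels in Arabidopsis. Such an allele might instead be a passenger beside the real suppressor, but this assay cannot tell me which. The main risk, which I think is high, is ending up with fourteen damaging labels, or a few tolerated ones that are really weak alleles. A predictor that called everything damaging would then look excellent.

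The assay itself worries me less. Sequencing excludes cloning errors, and controls on every leaf cover differences in responsiveness. Overexpressed RPS4 can kill tobacco cells alone, but coexpressed RRS1 normally restrains that. Blotting before collapse will separate poor accumulation from inactive protein, although both count as damaging provided the infiltration worked. More replication would sharpen these calls without supplying the missing class.

I will keep the assay and add about ten missense variants from natural Arabidopsis accessions within residues 20 to 170, or from close orthologues if there are too few, chosen without consulting the predictors. A variant will be damaging if it reproducibly reduces death against the same-leaf wild type with any trigger. An added variant will be tolerated if it matches wild type with all three, with the students told that this means tolerated under overexpression. Any suppressor allele that looks wild type will stay out of the scored set as a conflicting result.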